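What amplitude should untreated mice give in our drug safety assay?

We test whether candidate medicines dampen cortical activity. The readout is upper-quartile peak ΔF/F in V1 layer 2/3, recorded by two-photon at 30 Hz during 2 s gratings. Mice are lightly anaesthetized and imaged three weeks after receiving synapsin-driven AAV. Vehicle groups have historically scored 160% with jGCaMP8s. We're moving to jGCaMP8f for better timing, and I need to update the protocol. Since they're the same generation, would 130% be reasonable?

Best answer: Plan for about 35%. With 130% as the norm, even vehicle would appear to suppress the cortex.

For your preparation, grating peaks relative to jGCaMP7f run at roughly 1.9 for jGCaMP8s, 0.85 for jGCaMP8m and 0.4 for jGCaMP8f. Every one of them outperforms jGCaMP7f on isolated spikes, so neither that specification nor the family name predicts your readout. A cell visited once per 33 ms often has its sharpest peak go unrecorded. A rapidly decaying, more linear sensor probably also piles up less fluorescence as firing continues.

I would revise the protocol in this order.

1. Confirm that your processing fits those factors. It should remove 0.7 times the neuropil trace and use (F − F0)/F0, where F0 is the mean of the 0.7 s preceding the grating. Score each neuron's peak for its best stimulus, with five trials and consistent cell inclusion.
2. Apply the new-to-old ratio: 160% × (0.4/1.9) ≈ 34%.
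3. Replace any minimum ΔF/F rule with a one-way ANOVA for an evoked increase at P < 0.01, or you will lose real responders. For decay analysis, additionally demand that the trial-averaged peak clear baseline by four standard deviations.
4. Build the acceptable range from individual vehicle-treated jGCaMP8f mice. The factors are thinly supported and tell you nothing about animal-to-animal variation. Reset your expected responsive fraction as well, because jGCaMP8f picks up fewer cells than jGCaMP8s.
5. Find out what sampling costs you. Acquire a narrow strip at around 120 Hz, then compare its peaks with a copy retaining every fourth frame. Do likewise for blank periods, as noise alone pushes maxima upward. Don't count on speed to recover the whole difference.

You will need newly measured factors for awake recordings, time-averaged readouts, or different stimuli, scan rates, cell types or delivery methods.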